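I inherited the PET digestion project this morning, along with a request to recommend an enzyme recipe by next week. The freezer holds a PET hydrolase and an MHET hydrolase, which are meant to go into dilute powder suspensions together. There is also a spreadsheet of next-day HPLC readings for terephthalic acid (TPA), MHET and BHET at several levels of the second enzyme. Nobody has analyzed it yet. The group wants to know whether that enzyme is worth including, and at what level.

A quick answer would mistake the one-day ranking for a permanent one. If I sort by purity, I may reward slower digestion. If I sort by conversion, I may discard a helper that would pay off on day two. Even a small free dose can get in the way immediately, whereas there is little MHET inhibition to relieve until later.

So I need our harvest time first, and then time courses. I'll hold the PET hydrolase constant and add 0, 1/6, 1/3, 1/2 and 1 molar equivalent of helper, sampling at 12, 24, 36 and 48 hours. If the gaps are still closing, I'll keep going.

For conversion, I'll total the moles of all three products, multiply by 192.2 g/mol and divide by the PET weighed in. Then I'll divide by the matching no-helper value. I half expect ratios below one early and a hump at middling doses late.

Other groups' findings disagree, so I have to see this with our pair. I'll recommend whichever dose leads at harvest, once a second series agrees.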